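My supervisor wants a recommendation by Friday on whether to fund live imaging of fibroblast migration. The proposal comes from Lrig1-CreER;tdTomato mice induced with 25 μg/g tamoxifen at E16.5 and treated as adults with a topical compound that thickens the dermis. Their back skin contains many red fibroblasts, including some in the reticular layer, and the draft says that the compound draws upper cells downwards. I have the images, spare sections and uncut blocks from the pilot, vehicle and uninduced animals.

The spending decision depends on where the red cells would have been without the compound. The draft assumes that they would all be superficial. Sparse induction does mark mainly arrector pili and dermal papilla, but efficient induction labels papillary dermis, many sheath cells, reticular fibroblasts and occasional Sca1+ cells in the adipocyte layer. We could be proposing to film an ordinary baseline.

I will start by measuring efficiency in the pilot tissue, because the dose cannot tell me that. The uninduced blocks will reveal any leakiness, and I will exclude no mouse for having reticular label.

Cutting the vehicle blocks matters most. I must confirm that those animals were induced identically and collected at the same hair cycle stage. Current Lrig1 expression rises from scarce in telogen to nearly half of fibroblasts in anagen, so mismatched skin would be a poor comparison.

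For each mouse and compartment, I will divide tdTomato+ PDGFRα+ cells by all PDGFRα+ cells. Sheath cells get their own column, or deep follicles could inflate my reticular count. Mature adipocytes also get counted apart from neighbouring stroma, particularly since perturbations such as TGF-β inhibition can produce labelled adipocytes.

Next I will stain the deep cells for Sca1. Dlk1 protein is absent in adults, and CD26 would not show papillary identity because it marks most adult reticular fibroblasts.

Then I can compare reticular fractions between treated and vehicle mice. I cannot borrow a baseline, since the evidence is thin and nobody has settled whether deep label reflects weak Lrig1 expression or later mixing.

If the groups are similar, I will advise that these sections do not justify the imaging. A clear excess would merit follow-up, although local proliferation could also produce it. Any claim that depends on separate lineages will need an E16.5 Dlk1-CreER trace too, whose label should remain in the lower dermis of control telogen skin.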